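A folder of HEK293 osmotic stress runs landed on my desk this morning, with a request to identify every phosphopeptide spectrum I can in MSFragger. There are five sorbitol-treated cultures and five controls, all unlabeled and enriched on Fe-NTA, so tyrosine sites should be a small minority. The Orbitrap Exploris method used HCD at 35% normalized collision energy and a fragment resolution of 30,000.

What will these fragments look like? Most will have shed their phosphate, which makes my usual variable modification a poor description. Labile offsets fit better, even for two or three phosphates, because only their combined mass is needed to find the sequence.

The important decision is to use offsets exclusively. At energy 25, also keeping variable phosphate would make little difference. Here it adds weakly supported candidates, and I would expect it to cost about one match in eight.

So variable phosphate goes off and labile mode goes on, with 0, 79.96633, 159.93266 and 239.89899 permitted on S/T/Y. I need delta mass localization, the −18.01056 fragment remainder and neutral loss removal, but no diagnostic or peptide remainder ions. I will export the shifts as variable modifications and filter the Percolator results to 1% FDR. Site placement falls to PTMProphet in lability mode, without the phosphoric acid loss.

The size of the benefit is not widely established, so I will compare settings on one treated and one control file, counting distinct peptides and confident sites too.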